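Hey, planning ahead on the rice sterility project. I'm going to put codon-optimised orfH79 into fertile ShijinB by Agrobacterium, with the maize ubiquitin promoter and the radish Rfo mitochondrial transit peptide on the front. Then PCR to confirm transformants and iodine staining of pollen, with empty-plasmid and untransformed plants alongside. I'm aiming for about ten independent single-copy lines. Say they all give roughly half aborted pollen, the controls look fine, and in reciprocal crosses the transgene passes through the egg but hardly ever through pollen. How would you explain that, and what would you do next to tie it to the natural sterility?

The telling detail is half-aborted pollen together with one-sided transmission. A single-copy primary transformant is hemizygous, so half its microspores inherit the transgene. If ORFH79 acts after meiosis in the grains that make it, those grains fail while their siblings survive, and the egg still transmits it to about half the progeny.

Transformation can also cause semi-sterility through translocations or disrupted genes, but that wouldn't recur in ten independent lines while sparing the empty-plasmid plants, and translocations usually affect ovules too. I'd read your result as gametophytic male sterility caused by the construct, matching the behaviour of natural Honglian sterility.

Next, I'd confirm that the protein reaches mitochondria and compare its abundance with that in the natural sterile line, adding constructs without the transit peptide and with the peptide fused to a harmless protein. Then I'd compare the abortion itself, looking for spherical, poorly staining grains arrested around the bicellular stage, with similar changes in ATP and reactive oxygen species.

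I wouldn't use rescue by Rf5 or Rf6 as the deciding test. Those restorers act on the atp6–orfH79 RNA inside mitochondria, whereas your recoded message is translated in the cytosol, so it should escape them. Instead, check that restoration lowers native ORFH79 in the sterile cytoplasm. The strongest link would be to disrupt mitochondrial orfH79 with mitoTALENs, leaving atp6 intact, and recover fertile pollen.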